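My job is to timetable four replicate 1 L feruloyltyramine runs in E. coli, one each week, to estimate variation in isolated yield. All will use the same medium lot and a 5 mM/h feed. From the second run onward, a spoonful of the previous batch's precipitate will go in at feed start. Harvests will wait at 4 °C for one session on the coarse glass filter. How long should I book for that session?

Before estimating hours, I notice that these solids would have different histories. Some start on existing particles and one starts from solution, and they wait for different periods. Drainage depends on such history. In particular, inherited particles may share out the growth so widely that none gets large.

The spoonful seeds runs two to four. On limited evidence, even crude feruloyltyramine seed promotes clogging, probably through fine particles. Separately, this broth filters much worse after two days in the cold, which would affect runs one to three. No batch escapes both problems, so I would overrun any sensible booking and could mistake handling losses for biological variation.

I'll book four sessions, each on its harvest day, and drop the spoonful. It would remove the supersaturation spike, but buy no extra product and leave the initial respiration drop in place. Each run will start in a clean vessel and nucleate on its own, with up to five hours allowed for respiration to recover. I'll time the first fresh filtration and use that to size the other three bookings.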